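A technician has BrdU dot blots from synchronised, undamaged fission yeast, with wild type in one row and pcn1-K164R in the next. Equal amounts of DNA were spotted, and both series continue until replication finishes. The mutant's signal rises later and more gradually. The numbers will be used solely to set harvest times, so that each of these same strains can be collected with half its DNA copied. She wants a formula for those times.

Incorporated BrdU accumulates as DNA is copied. Within the blot's linear range, the background-subtracted signal is therefore S(t) = cG(t), where G is the fraction replicated and c is a constant for that series. At completion G = 1, so G(t) = S(t)/S(final).

The mutant's delay combines lost modification with any harm the substitution does to PCNA. That matters when someone assigns a cause. K164R appears partly defective, since rad18Δ lacks its marked bulk slowdown and neither rad18Δ nor pli1Δ shows its reduced bound Polε. A claim about modification would need those ligase deletions.

Here the numbers only set harvest times. The total delay is exactly what she needs, so the two strains suffice.

For each strain, take the times t1 and t2 whose values G1 and G2 bracket 0.5. Treating that short segment as straight gives:

Harvest time = t1 + (t2 − t1)(0.5 − G1)/(G2 − G1).

Average this over independent releases. Reports of the allele's behaviour vary, so confirm the schedule by blotting a trial harvest.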